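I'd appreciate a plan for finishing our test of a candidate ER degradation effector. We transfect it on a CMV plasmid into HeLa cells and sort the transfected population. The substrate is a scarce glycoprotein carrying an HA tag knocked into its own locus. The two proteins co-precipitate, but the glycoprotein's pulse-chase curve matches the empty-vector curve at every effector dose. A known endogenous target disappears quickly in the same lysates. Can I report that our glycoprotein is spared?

Yes, for the conditions you tested. Binding without loss can mislead when the substrate is itself overproduced, typically from a transfected CMV plasmid. The cell's disposal factors then probably run out of capacity, and the remedy is a weaker substrate promoter. Your glycoprotein comes from its own locus at a low level, so there is no such surplus. Having CMV on the effector is fine, and the loss of your known target shows that the pathway is working.

Keep your constructs and finish in the ordinary way. Repeat the chase in independent transfections, with effector and empty vector side by side. Quantify bands within the detector's linear range, express each time point relative to its own zero, and compare the decay rates with their uncertainty. Show the known target in the same figure, together with a blot of effector expression.

Then state that the effector associates with the glycoprotein but does not detectably speed its turnover over your chase period in HeLa cells.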